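An immunologist would naturally assume that B cells which signal strongly within minutes of meeting the messenger IL-13 will respond strongly the next day. But some donors make much of a truncated receptor that permits the first signal while damping what follows. Whenever success takes several steps, measuring the first can overrate a candidate.

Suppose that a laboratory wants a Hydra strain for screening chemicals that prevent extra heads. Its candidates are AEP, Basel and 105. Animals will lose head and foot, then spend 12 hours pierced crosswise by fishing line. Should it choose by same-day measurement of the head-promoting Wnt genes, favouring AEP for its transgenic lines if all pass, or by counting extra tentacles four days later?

The strains correspond to the donors, and Wnt activity to that first flicker of signalling. All three would pass, and the laboratory would adopt AEP, which happens to make essentially no extra heads after this injury. The screen would have nothing to inhibit. Unlike the receptor defect, this failure has no established explanation.

Take the slower route and count tentacles, expecting Basel and 105 to respond. Start with Basel, the better characterized, and size the screen from its pilot frequency. A version aimed at heads on the foot end needs 12 hours of lengthwise threading followed by removal of the mouthward half, which otherwise suppresses them as it regenerates.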